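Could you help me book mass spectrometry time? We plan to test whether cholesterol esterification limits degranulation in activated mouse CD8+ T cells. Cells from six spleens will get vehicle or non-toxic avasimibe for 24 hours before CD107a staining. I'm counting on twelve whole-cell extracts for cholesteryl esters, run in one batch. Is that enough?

The count depends on a design in which one chemical stands in for the loss of one enzyme. Chemicals often affect other enzymes too, and an analysis confined to the expected product can't reveal it. Your twelve extracts could confirm ester depletion perfectly while a different lipid drives degranulation, leaving you crediting the wrong pathway.

In activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase (GCS), increasing plasma membrane ceramide and decreasing hexosylceramide. The evidence is narrow, so for mouse CD8+ cells this is a suspicion to check.

Book for 24 cultures, each supplying a whole-cell extract and a plasma membrane fraction. That allows four arms per mouse: vehicle, avasimibe, the selective GCS inhibitor eliglustat, and pactimibe, an esterification inhibitor that spares GCS in the human cells. Match pactimibe to avasimibe for ester depletion without toxicity. Don't substitute the older GCS inhibitor D-PDMP, whose side effects make a match inconclusive.

Request esters, free cholesterol, ceramide and hexosylceramide. For each mouse, divide the membrane hexosylceramide/ceramide ratio under drug by that under vehicle. Values consistently below one suggest reduced GCS activity, so save lysate for an enzyme assay. Stain all four arms, and favour esterification if pactimibe reproduces the effect without shifting sphingolipids while eliglustat fails to.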